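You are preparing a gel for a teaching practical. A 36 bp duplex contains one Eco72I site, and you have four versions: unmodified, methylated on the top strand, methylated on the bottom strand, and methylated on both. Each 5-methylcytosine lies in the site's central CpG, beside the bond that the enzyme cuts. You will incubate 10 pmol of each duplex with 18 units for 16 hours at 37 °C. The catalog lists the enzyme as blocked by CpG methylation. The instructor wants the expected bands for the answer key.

**1. What should each lane show?**

The unmodified duplex should give only products, and the doubly methylated duplex should stay almost entirely full length. Both hemimethylated duplexes, those with one methylated strand, should show substantial product alongside full-length DNA. Predict very roughly half cleavage for each.

**2. Why not predict just a trace of cutting in those two lanes?**

One methyl group only partly protects against Eco72I, even beside the cleaved bond. The catalog label does not settle what happens with one strand modified. Neither does calculating that the enzyme excess is modest.

**3. How should you check the key before class?**

One half is a rough estimate from limited evidence, so digest all four duplexes under the class conditions. Confirm complete cutting of the unmodified version and survival of the doubly methylated one. Separate them on 20% polyacrylamide with 8 M urea, then divide product signal by total signal in each hemimethylated lane. This gel counts nicked strands as cut, so add a native gel if the key refers to double-strand breaks.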